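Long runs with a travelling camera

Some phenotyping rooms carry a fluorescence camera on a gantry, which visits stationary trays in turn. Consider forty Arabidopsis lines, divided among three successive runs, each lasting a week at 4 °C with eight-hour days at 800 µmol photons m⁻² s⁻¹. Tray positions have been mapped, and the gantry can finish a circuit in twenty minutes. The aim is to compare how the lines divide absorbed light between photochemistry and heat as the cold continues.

The most important setting is how soon the camera returns to a plant. Continuous circuits seem efficient, and saturating pulses contribute very little to the daily light. Nevertheless, measuring more often than hourly can substantially inhibit chilled plants. One plausible reason is that pulses flood the electron carriers while carbon fixation and repair are slow. The resulting loss of efficiency looks just like cold injury.

1. Bring the light up in stages, give the plants a day to acclimate, and collect a warm baseline day before cooling.
2. Before each dawn, measure minimum and maximum fluorescence, Fo and Fm. Calculate Fv/Fm = (Fm − Fo)/Fm.
3. Visit each tray once every 60 minutes in the light, parking the gantry between circuits. Screen neighbouring trays from stray flashes.
4. Record steady fluorescence F′ and the pulsed maximum Fm′. Photochemical efficiency is ΦPSII = (Fm′ − F′)/Fm′, and non-photochemical quenching is NPQ = Fm/Fm′ − 1. Using that morning's Fm leaves out quenching sustained overnight.
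5. If you need the components of NPQ, darken the tray for two minutes and pulse again to obtain Fm″. Resist waiting for complete relaxation, because longer darkness can provoke its own stress responses.
6. Calculate fast NPQ = Fm/Fm′ − Fm/Fm″ and slow NPQ = Fm/Fm″ − 1. The latter combines photoinhibition, zeaxanthin-related quenching and chloroplast movement.
7. Test the schedule, since the evidence for the hourly limit is slight. Have the gantry visit one matched tray only before dawn. Compare Fv/Fm every day and ΦPSII once at the close, and extend the interval if the routinely visited plants fare worse.
8. Put reference lines in all three runs and estimate the variance due to run and genotype for each trait. Distrust rankings where run dominates.

Use separate plants for rapid kinetics. Adopt faster circuits only when a full-length pilot with your own pulse settings reveals no harm.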